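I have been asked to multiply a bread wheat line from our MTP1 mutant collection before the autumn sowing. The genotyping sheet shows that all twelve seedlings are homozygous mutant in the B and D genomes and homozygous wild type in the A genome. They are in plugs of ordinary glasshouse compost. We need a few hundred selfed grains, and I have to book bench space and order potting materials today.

Does this line need special handling? Wheat with no working MTP1 cannot hold surplus zinc in its stem nodes, so even plain compost can poison its anthers and carpels. Such plants need their roots washed and a move to sand and perlite with about 0.005 µM zinc. Mine, however, have both A-genome alleles intact, and a single functional allele is enough for fertility in compost. I will pot them on into our usual mix, feed them normally, bag the ears before flowering and harvest when the grain is ripe.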